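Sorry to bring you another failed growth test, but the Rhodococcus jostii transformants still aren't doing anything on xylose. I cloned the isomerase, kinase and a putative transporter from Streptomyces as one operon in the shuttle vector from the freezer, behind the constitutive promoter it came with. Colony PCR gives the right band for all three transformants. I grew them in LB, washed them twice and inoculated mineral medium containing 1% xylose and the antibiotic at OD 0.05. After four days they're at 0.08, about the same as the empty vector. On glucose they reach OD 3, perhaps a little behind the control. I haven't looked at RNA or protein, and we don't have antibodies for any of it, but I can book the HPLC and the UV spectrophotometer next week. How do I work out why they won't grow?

My best bet is poor expression, so I'd start with enzyme assays. Streptomyces isomerase and kinase genes have supported xylose growth in Rhodococcus, so the design is reasonable.

This week, sequence the whole plasmid, checking the promoter and each ribosome binding site. Next week, grow transformants and empty vector on glucose and lyse by thorough bead beating, since Rhodococcus is tough. Follow NADH loss at 340 nm, coupling the isomerase to sorbitol dehydrogenase and the kinase to pyruvate kinase and lactate dehydrogenase. Include blanks without sugar and, as a positive control, extract from E. coli grown on xylose.

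- If both activities are missing, suspect the promoter and substitute one proven in Rhodococcus, such as tipA in a pTip vector.
- If only one is missing, give that gene a stronger ribosome binding site and check its start codon.
- If both are present, uptake is the next suspect. Faster growth at 4% xylose would support trying another transporter.
- If HPLC of a dense suspension shows xylose becoming xylitol over 48 hours, increase isomerase expression, since xylitol inhibits that enzyme.

Meanwhile, restart at OD 0.2 in xylose with and without 0.05% glucose, alongside the empty vector, and allow two weeks. The glucose eases the transition from LB. If the enzymes are active but growth stays weak, select faster variants by serial transfer.

If cultures take off late and unevenly, resequence their plasmids before adding transport or raising expression, since mutants may have disabled a harmful transporter or weakened an overactive kinase. Such harm varies between hosts, so check by rebuilding any change in fresh cells.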